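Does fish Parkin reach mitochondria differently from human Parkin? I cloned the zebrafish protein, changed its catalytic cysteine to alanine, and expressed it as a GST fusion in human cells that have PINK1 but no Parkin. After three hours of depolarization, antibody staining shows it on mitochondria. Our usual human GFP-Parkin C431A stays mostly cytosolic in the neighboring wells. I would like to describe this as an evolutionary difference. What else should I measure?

You changed the tag along with the species, and the tag alone could give this result. Even human C431A accumulates on depolarized mitochondria when fused to dimeric GST. It ordinarily needs its own ubiquitination activity to multiply phospho-ubiquitin docking sites, but self-association bypasses that feedback, probably because one docked molecule carries another with it.

Make wild-type and inactive versions from both species, each with HA and with GST. Treat with depolarizer or vehicle for three hours, and score translocation in over 100 cells per condition in three separate experiments. Wild-type controls are insufficient by themselves, because active Parkin is recruited with either tag. Also add A320R to the human GST mutant, and alter the corresponding fish residue after aligning the proteins. Loss of recruitment would point to phospho-ubiquitin binding.

The tag effect has only narrow support from overexpression in one cell line, so let these constructs show whether it extends to fish Parkin. You have a case for a species difference if the inactive fish protein still translocates with HA while its human counterpart, expressed at a similar level, does not.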